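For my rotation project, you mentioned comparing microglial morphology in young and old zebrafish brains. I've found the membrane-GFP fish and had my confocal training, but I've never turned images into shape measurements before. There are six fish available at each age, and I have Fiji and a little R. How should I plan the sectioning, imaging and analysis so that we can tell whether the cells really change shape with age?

I'd compare one region, such as the dorsal telencephalon, in 3D, treating each fish as one replicate. Six per age can reveal large changes. Practise on a spare fish first.

- Fix overnight in 4% PFA at 4°C, cut 100 µm vibratome sections and stain for GFP, balancing ages and sexes across batches. Adding 4C4 helps confirm microglia.
- Image at 40x, with roughly 0.2 µm pixels, 0.5 µm steps and fixed settings. Record an unstained channel, because old brains autofluoresce.
- Blind the files and systematically sample twenty uncut cells per fish. Trace them in Fiji's SNT for length, branching and Sholl profiles. If tracing is too slow, measure solidity on thresholded projections.
- Choose your main measure beforehand, then compare fish means in R with Welch's t-test, reporting the confidence interval.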